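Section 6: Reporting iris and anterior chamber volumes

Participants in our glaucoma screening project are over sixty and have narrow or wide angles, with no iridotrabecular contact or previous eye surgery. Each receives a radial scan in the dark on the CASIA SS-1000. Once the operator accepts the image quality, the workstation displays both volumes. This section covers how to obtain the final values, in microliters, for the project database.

1. Extend the iris root to the ciliary body junction on every slice, whatever the angle width. Pigment conceals it, so the software cuts it short on most slices, including clear ones. Unedited iris volumes run about 7-10% low, and rescanning will not help.
2. Trace out to the pupil margin, which blends with the lens, and include the poorly lit posterior pigment epithelium.
3. Reset the angle recess to its apex, because it tends to be placed too far back, and correct the lens surface. Expect the chamber to fall by only about 1%.
4. Obtain a second reader's review, since even experts are unsure of the root.
5. Recalculate V ≈ (π/N) Σ(A × r) across both halves of all N slices, using each outlined area A and its centroid's radius r. A smaller iris, or a chamber change beyond a few percent, calls for another look.
6. If only readings survive, add 3-3.5 µL to the iris and take 1% off the chamber. Flag both as estimates, and try iris additions of 0-8 µL in later analyses because eyes differ. These allowances rest on limited evidence, so derive new ones from a corrected subset if the software or population differs.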